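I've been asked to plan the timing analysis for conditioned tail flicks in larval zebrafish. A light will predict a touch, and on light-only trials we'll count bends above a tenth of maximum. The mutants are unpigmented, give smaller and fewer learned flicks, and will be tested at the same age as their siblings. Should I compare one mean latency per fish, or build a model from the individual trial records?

Means would be simpler. But these fish differ in how much they respond, and I'm asking when. If the first feeds into my measure of the second, I'll find a difference either way. I'm reminded of Arabidopsis, where the least stunted families can carry the most fungus, probably because development time is tied to both. Judging by appearance can pick the wrong plants.

How would strength get into latency? Larvae twitch unprompted. If small twitches clear my cutoff, they'll be a bigger portion of the mutants' events, dragging onset and peak toward the window's centre. I'd announce a timing defect in fish that simply learn poorly. Mouse eyelids produce this artefact at a 0.1 threshold, though for tails I only suspect it.

I'll take the trial records, then, because they let me adjust for each flick's amplitude. First I'll count detections in cue-free periods and plot amplitude against latency, checking whether the untimed events really are small and whether the genotypes overlap. My main onset and peak models will contain genotype, session and amplitude, with random effects for fish and session within fish. I'll also report fits without amplitude, and with a higher cutoff chosen blind to genotype.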